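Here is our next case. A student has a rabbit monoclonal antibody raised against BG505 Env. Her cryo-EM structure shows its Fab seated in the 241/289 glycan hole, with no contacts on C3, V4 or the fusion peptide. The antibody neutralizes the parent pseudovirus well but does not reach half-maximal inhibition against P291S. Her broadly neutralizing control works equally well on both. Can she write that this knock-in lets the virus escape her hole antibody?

Think back to when a P291S result gets us into trouble. The mutation blocks antibodies to the neighboring C3/V4 epitope as well as antibodies to the hole. So if you have plasma, or a monoclonal whose binding site is unknown, escape leaves you with at least two explanations. That is when you need separate 241, 289 and 465 knock-ins alongside C3/V4 mutants.

Now look at what she has in her tube. It is one antibody, and her structure already shows where it binds. There is no C3/V4 antibody present to be mistaken for anything else. Her control also argues against the mutant simply being harder to neutralize.

So yes, she can write that sentence, and she does the ordinary calculation. Relative activity is 100 times the parent IC50 divided by the mutant IC50. Because the mutant curve never reached halfway, she substitutes her highest tested concentration and reports the answer as an upper bound. She puts that value beside the structure, and she needs no further mutants for this claim.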